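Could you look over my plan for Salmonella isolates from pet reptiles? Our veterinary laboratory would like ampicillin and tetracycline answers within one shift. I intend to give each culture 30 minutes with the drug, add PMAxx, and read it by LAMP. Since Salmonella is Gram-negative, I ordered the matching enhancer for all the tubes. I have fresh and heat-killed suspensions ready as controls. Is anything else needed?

First add known resistant and susceptible Salmonella, each with and without each drug, and compare no dye, PMAxx alone and PMAxx with enhancer. For each antibiotic, keep whichever preserves the exposed resistant signal and abolishes the susceptible one. In E. coli, enhancer after ampicillin can silence resistant cells, a false susceptibility invisible to fresh and heat-killed controls, whereas tetracycline needs enhancer to reveal susceptibility. That pattern has limited support and is not established for Salmonella, so verify yours by broth microdilution and carry both exposed controls in every run.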